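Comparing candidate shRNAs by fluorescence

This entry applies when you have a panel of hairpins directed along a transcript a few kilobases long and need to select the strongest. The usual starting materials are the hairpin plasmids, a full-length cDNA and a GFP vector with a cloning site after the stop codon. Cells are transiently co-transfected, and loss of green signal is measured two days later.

1. Divide the target into fragments of about 400–650 bp. Inserts of 1.5–3 kb can understate knockdown, especially far from GFP, so sharing one reporter does not ensure fairness.
2. Clone each fragment separately, in sense orientation, immediately after GFP's stop codon to keep sites close.
3. Test each hairpin on its matching fragment, with that reporter's own empty-vector and non-targeting controls, because baseline brightness varies.
4. Include an untargeted red plasmid to normalise for transfection.
5. Verify winners on the native transcript, since this size range rests on limited evidence.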